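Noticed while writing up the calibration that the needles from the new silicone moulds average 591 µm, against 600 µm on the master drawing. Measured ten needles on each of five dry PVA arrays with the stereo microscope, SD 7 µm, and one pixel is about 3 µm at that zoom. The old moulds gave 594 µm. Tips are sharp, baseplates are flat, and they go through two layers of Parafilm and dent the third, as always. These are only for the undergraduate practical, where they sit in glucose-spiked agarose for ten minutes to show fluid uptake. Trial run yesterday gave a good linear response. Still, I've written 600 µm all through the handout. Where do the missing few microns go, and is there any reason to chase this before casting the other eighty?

There is no reason to chase it, so go ahead and cast the other eighty. The missing microns are most likely ordinary shrinkage. PVA contracts as it loses water, and silicone shrinks slightly on curing, particularly if cured warm, so the cavities start a little smaller than the master. The master itself also has a manufacturing tolerance and may never have been exactly 600 µm.

You are 9 µm under the drawing, which is 1.5%, or three pixels. The difference between the old and new moulds is a single pixel, about the uncertainty in deciding where a sharp tip ends or the baseplate begins. More to the point, the needles insert as they always have and give a linear glucose response, which is everything the practical needs.

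To finish the job, I would do the following:

1. Change the first mention in the handout to "nominal height 600 µm" and leave the rest as written.
2. Record the measured height in the calibration as 591 µm (SD 7 µm, 50 needles from five arrays, about 3 µm per pixel), noting that the old moulds gave 594 µm.
3. Cast with the same solution, filling method and drying conditions as the trial batch, adding a few spares for the ones students drop.
4. Store the dry arrays in a sealed box with desiccant until the class, since PVA takes up moisture and the tips can soften.

If the students measure the needles themselves, asking why they come out slightly under 600 µm would make a good discussion question.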